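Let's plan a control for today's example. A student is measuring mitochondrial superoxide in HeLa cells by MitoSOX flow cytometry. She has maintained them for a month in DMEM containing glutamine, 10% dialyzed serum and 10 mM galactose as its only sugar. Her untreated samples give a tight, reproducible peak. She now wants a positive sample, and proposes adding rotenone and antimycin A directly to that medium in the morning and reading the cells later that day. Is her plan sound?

The usual approach is just what she proposes, and its weakness is that growth medium normally contains glucose. In glycolytic cancer cells, four to six hours of these inhibitors may then hardly lift the signal, even at high concentrations. In that situation you give the drugs in glucose-free medium, because the pairing can produce a large rise where either change alone does little.

Now look at what her cells are eating. Galactose is the only sugar, and the serum is dialyzed. There is essentially no glucose to withdraw, and cells adapted to this medium lean heavily on respiration. Her plan is sound, and she should add the drugs to the medium she already uses.

First, she sets up matched vehicle and inhibitor wells. Second, she adds 0.5 micromolar rotenone with antimycin A, trying 1 to 10 micromolar and keeping the lowest effective dose. Third, she samples early, including within the first hour, since cells that rely on respiration can lose ATP quickly when you block it. Fourth, she stains with 5 micromolar MitoSOX for thirty minutes, keeping the sugar conditions unchanged, and reduces the dye if it appears outside mitochondria. Fifth, she washes, includes a viability dye that can be distinguished from MitoSOX, and goes straight to the cytometer. Finally, she compares the medians of the live populations and picks the briefest treatment that separates them well.

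Should she want evidence that the signal really is superoxide, overexpressing SOD2 ought to suppress it. Cell death would tell her nothing on that point.

Bear in mind that the glucose effect itself is not seen consistently across labs. If you work with glucose-fed cells, check it by running drugs and vehicle with and without glucose. For her cultures, the ordinary comparison against vehicle is the check she needs.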